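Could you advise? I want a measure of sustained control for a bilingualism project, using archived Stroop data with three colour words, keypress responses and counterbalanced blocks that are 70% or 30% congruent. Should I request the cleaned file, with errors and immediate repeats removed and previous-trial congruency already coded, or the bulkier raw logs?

Your blocks differ in their histories as well as in their demands, and a derived score absorbs whatever else varies with it. In super-resolution microscopy, a scarce protein gives noisy dots that probably weaken its correlation with a marker, so a change in amount can pass for a change in location.

Your equivalent of amount is how often a word needs the same key as last time. This favours congruent trials in the 70% block, enlarging their advantage, and you could mistake that for control.

Take the raw logs, because deleted rows break the history. A word brings back its most recent response even after intervening trials, so an effect surviving previous-trial adjustment needn't reflect control or cumulative learning. Findings differ between labs, so test this in your archive. Before deleting anything, code whether each word's last response within the block matches the one now required. Then drop first appearances and trials with errors on the current, previous or last-occurrence trial. Compare the congruency-by-block estimate with and without the match term before using it as your measure.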